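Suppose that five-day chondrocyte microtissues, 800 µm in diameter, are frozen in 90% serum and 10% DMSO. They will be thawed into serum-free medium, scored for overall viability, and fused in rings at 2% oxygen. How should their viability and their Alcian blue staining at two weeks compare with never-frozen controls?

The viability score merges regions that meet different conditions. Any such summary makes a severe, confined change look mild and widespread. Similarly, one growth rate for a bacterial culture can miss a metal's toxicity, because metabolic phases differ in sensitivity and opposing effects cancel.

Here the interior outnumbers the exposed surface. Even complete loss of the outer 10 µm would leave about 93% viability, wrongly suggesting near-normal fusion.

Expect fairly high viability, but be prepared for weaker staining and persistent pale seams. Removing DMSO and protein together can kill surface cells, presumably because protein osmotic pressure collapses, and those surfaces become the joints. To avoid this, wash out DMSO in warm 90% serum, then give five minutes each in 50% and 10% serum before the serum-free wash.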